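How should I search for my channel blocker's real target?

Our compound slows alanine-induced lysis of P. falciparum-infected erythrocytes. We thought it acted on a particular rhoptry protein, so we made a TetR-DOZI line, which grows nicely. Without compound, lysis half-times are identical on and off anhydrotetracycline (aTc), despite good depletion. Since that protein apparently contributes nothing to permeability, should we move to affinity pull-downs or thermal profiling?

You have not yet excluded your first candidate. Identical half-times could mean that permeability is reduced in both cultures, because aTc does not always restore full expression and a tag can damage function. Parasites in rich medium may grow nicely regardless. Nobody knows how common this is across genes, so check your own line before paying for proteomics.

Run the unedited parent beside it, on and off aTc, at the same stage and after about four weeks free of any blasticidin S. Permeability is proportional to 1/half-time, so calculate:

Baseline = parental half-time on aTc / edited half-time on aTc

Withdrawal = edited half-time on aTc / edited half-time off aTc

Their product is the fraction of normal permeability retained, assuming aTc has no effect on the parent. Attach confidence intervals to each value.

A baseline well below one means your control was already impaired, and your candidate stays in contention. Even a baseline near one allows that a little protein is enough, so follow up with a knockout. If an inhibitor specific to your candidate's allele exists, continued sensitivity after depletion would indicate that residual protein still contributes.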